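Ribosomal particles finish maturing even with a "kinase-dead" form of RIOK1 attached. This seems to make the enzyme's chemistry irrelevant, but the mutant probably still cleaves ATP once, and once might suffice for each particle.

An established E. coli polymerase mutant, intended to ignore the stress messenger ppGpp, likewise survives DNA damage better than one whose binding pocket is thoroughly disrupted, possibly because it still binds a little. Each label promises a more complete loss than has been demonstrated.

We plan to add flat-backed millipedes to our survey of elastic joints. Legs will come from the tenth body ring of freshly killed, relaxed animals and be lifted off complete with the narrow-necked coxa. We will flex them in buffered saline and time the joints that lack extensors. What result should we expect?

This protocol also counts something as disabled without testing it, so leftover function could look like independence. Detachment is our mutation, and trapped hemolymph may be the activity it spares. Fast recoil is therefore plausible even with very little elasticity.

Detached spirostreptid legs probably straighten because bending pressurizes fluid held behind the coxa. Whether flat-backed species do so needs checking before any joint is logged as elastic.

1. Film repeated bends of the whole leg. Progressive slowing may indicate leakage.
2. Remove the coxa and retest. A jump to several seconds points to internal pressure.
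3. Cut both segments beside one joint at mid-length, leaving them open. Fast extension now supports elasticity.
4. If extension persists, cut the ventral membrane but spare the dorsal hinge. Loss of recoil implicates the membrane.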